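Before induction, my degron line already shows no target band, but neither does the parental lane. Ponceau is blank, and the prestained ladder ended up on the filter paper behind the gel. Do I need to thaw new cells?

No, keep your cells. The ladder on the paper behind the gel means that the transfer ran backwards, so the proteins never reached the membrane.

1. Run a fresh gel with your remaining lysate, including the parental control.
2. Stack from the negative side: sponge, paper, gel, membrane, paper, sponge. The membrane must be between the gel and the positive electrode. If it is PVDF, wet it in methanol first.
3. Check the cassette orientation and the leads, since reversing either has the same effect.
4. Before blocking, confirm that the ladder is on the membrane and that Ponceau shows even lanes.

On the repeat, expect the tagged protein to run above the parental band by roughly the size of the tag.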